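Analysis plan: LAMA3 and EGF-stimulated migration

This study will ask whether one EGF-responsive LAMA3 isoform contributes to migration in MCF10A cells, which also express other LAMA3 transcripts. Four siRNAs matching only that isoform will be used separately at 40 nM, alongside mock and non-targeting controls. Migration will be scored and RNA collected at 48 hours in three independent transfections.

For each siRNA, we will quantify every expressed LAMA3 isoform and a common region by qPCR in technical triplicate. Untargeted LAMA3 isoforms can shift in these cells, usually less than the target does, so a target-only assay could misstate their proportions.

Knockdown will count as isoform-selective at the mRNA level when siblings remain within control variation, and as whole-gene when they fall as much as the target. If they increase or show a smaller decrease, we will report a skewed ratio and retain that shift as a candidate explanation for altered migration.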